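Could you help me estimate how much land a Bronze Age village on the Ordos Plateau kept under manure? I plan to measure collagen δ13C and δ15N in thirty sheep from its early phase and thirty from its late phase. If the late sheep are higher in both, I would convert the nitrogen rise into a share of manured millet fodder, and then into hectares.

Your hectares could be inflated by weeds. In semi-arid northern China, leaves of wild annual C4 herbs average about 2‰ higher in δ15N than those of biennial and perennial C3 herbs, so grazing alone could lift both isotopes. Labs disagree on this gap, so measure it in plants growing together at several unmanured spots nearby. Estimate each phase's C4 share of dietary nitrogen from δ13C and forage nitrogen concentrations. Multiply the late-minus-early share by your gap, and subtract that from the δ15N rise. Model hectares only from a clearly positive remainder that other baseline or physiological changes cannot explain.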